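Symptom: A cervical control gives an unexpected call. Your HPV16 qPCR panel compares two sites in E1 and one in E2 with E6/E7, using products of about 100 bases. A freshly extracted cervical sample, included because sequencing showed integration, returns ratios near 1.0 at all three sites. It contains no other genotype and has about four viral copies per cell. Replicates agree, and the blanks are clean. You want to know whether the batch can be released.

Hold the episomal calls. Your panel inspects only about 300 bases, and disruptions between those sites or in the late genes leave all three signals unchanged. Repeating the plate cannot reveal them.

Replace the panel with five HPV16 probe assays whose 1–2 kb products lie end to end across E1, E2, E4/E5, L2 and L1. Nearly any break in that span will then spoil a template. Pair them with an E6/E7 product of matching length, and use only unfixed, intact DNA. Run the six reactions separately, extending for longer and checking each against its own standard curve.

Classify by the lowest tile-to-E6/E7 ratio, never the mean. Start with integrated below 0.1, mixed at 0.1–0.9 and presumed episomal above 0.9. Move the top threshold down if repeated intact controls fall short of it.

Check that the control's depleted tile matches its known breakpoint. If nothing drops, it may carry full-length tandem copies. When releasing the batch, qualify negatives with more than about 40 viral copies per cell, where episomes can conceal integration.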